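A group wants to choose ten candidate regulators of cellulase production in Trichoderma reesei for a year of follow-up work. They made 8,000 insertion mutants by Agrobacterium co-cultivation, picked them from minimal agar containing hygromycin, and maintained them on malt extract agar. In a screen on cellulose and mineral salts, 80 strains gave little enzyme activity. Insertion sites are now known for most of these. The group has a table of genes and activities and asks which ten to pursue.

Taking the ten lowest activities could spend the year on genes for making amino acids or vitamins. To see why, follow a mutant into the table.

It first had to form a colony on minimal agar. That plate also carried untransformed hyphae and bacteria, so the mutant never had to grow alone. Feeding by those neighbors is a plausible, unproven explanation for why deficient strains get through. Malt extract then kept it alive. Only in the screen did it face minimal medium unaided, and without growth it made almost no enzyme.

Among N strains, let a fraction f be auxotrophs, each scoring as a hit with probability p. They supply N × f × p hits out of N × h, where h is the hit rate. Their share is therefore f × p / h. Here h is 0.01, and p approaches one because the nutrient is missing, giving roughly hundredfold enrichment. If f were 0.002, they would supply 16 hits, enough to fill the shortlist. Since f is unknown, test before ranking.

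1. Purify each hit from a single spore on rich medium, confirm that bacteria are absent, and wash the spores.
2. Spot equal numbers, well separated and with the parent included, on rich, antibiotic-free selection and screening media. Score diameter and density after about a week.
3. Compare sole carbon sources that the parent uses. Good growth only on rich medium suggests auxotrophy, weakness everywhere suggests a general defect, and failure on particular sources suggests a utilization defect.
4. Add amino acids, vitamins or nucleobases, pooled and then singly, and replace any nitrate with ammonium. Rescue matters because peroxisome mutants can resemble auxotrophs.
5. Measure biomass under screening conditions, check whether supplements restore both growth and activity, and count each class.

Choose the ten from strains whose low activity is not explained by growth, and confirm each gene by complementation or independent deletion.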